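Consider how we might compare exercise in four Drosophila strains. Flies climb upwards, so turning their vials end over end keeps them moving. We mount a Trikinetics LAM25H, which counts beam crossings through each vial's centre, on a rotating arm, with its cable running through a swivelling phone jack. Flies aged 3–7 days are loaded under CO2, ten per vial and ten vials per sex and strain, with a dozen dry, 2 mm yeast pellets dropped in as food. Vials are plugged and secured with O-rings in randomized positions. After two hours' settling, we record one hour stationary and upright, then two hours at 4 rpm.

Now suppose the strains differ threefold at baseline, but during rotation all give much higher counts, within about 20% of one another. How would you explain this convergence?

A beam counter records anything that interrupts its light, so the question is what else changes when rotation begins. The swivelling connection could drop out, or shifting ambient light could disturb the detectors. However, 4 rpm is gentle, the beams move with the secured vials, and dropouts would more likely lose readings than inflate them everywhere. Rotating empty vials would test this, and would probably give almost no counts.

Empty vials would miss the food, though. Dry 2 mm pellets are about the size of a fly, and nothing holds them in place. They lie still during the upright baseline, then slide through the centre at every half turn. Eight inversions a minute with twelve pellets gives up to 96 passages a minute, or roughly 5,800 an hour per vial. Some pellets will travel together or miss the beams, but even a fraction of that could rival or exceed the counts from ten flies.

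This addition is similar for every strain, so it compresses their ratios. For illustration, fly counts of 300 and 900 an hour become 3,300 and 3,900 after adding 3,000 pellet counts, turning a threefold difference into 18%.

The convergence is most likely caused by tumbling yeast, and it cannot be taken to show that the strains exercise alike. Rotating vials containing pellets but no flies should confirm this. The comparison should then be repeated without loose food, using firm agar medium fixed at one end if needed, after checking that such vials read near zero without flies.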